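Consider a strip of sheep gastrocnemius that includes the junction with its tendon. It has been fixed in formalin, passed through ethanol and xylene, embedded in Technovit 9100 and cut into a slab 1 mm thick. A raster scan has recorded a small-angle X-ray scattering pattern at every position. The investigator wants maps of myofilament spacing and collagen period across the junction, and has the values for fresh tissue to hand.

Choose fitting windows from the whole preparation history. After Technovit 9100, collagen's meridional peaks can vanish completely, while the muscle (1,0) and (1,1) peaks persist, broadened, at about 1.4 times their native q. Fresh-tissue windows would therefore miss or mislabel the muscle peaks and could fit noise as collagen. Tendon's strength does not predict this outcome, and neither does ethanol alone, which removes muscle peaks while leaving some collagen orders.

Divide the native muscle positions by 0.7, giving starts near 0.25 and 0.43 nm⁻¹. Refine them on summed sectors perpendicular to the fibres, then fit two Gaussians plus background per pixel with generous bounds. Confirm a position ratio near √3, and report d = 2π/q as a spacing altered by processing.

Fit collagen only if profiles summed along the fibres show orders at q = 2πn/D, with D near 64–67 nm. Their absence does not mean that collagen is missing. To map its period, use tissue kept in formalin alone.

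These expectations rest on limited bovine evidence, so check them against unprocessed tissue from the same sheep.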